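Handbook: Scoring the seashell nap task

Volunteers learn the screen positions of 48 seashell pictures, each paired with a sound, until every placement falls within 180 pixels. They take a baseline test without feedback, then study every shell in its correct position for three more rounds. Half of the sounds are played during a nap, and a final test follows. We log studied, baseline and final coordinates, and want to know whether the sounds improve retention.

The usual score is distance from the studied position, and its flaw is that it discards direction. After lenient training, people can retain a slightly wrong location, which a cue presumably preserves. Stabilization is then better captured by the distance between baseline and final placements.

Here, however, volunteers restudy the correct positions after baseline. They have had three chances to revise their memories, so the baseline placement no longer represents what they took into the nap. Use the usual score.

1. Flag likely baseline guesses, such as errors over two standard deviations above the volunteer's mean, and match the remaining cued and uncued shells on baseline error. This keeps the sets comparable in difficulty.
2. Compute error = sqrt((x2 − xs)² + (y2 − ys)²), where 2 marks the final placement and s the studied position. Make this primary, because the studied position is what volunteers last saw.
3. Subtract mean cued error from mean uncued error for each volunteer, so that each serves as their own control.
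4. Test those differences against zero. A reliably positive difference means that the sounds benefited accuracy.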